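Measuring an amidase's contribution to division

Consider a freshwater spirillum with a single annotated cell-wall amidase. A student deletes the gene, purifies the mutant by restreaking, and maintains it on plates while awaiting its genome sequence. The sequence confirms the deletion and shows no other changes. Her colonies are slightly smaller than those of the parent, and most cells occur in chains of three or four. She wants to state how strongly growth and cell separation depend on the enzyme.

Her measurements describe a passaged strain. Amidase mutants can recover substantially within roughly five passages without any detectable suppressor, so sequencing cannot certify severity. Evidence for this comes from one species, making a direct check necessary.

She should rebuild several independent mutants, freezing and measuring them immediately. She should then passage them and the parent at least five times, or match her working culture's count if higher. Comparing early and late stocks side by side, she scores growth and chain lengths, especially the longest. If the defect shrinks, she reports both states, taking the earliest as her best estimate.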